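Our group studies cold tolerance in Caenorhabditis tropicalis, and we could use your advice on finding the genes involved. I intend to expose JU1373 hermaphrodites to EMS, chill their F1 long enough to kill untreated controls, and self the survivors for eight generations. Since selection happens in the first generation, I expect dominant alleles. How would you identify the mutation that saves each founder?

The usual route is to sequence the finished line and keep homozygous variants, which misses any contributing mutation lost along the way. In C. elegans, certain pairs of recessive mutations mimic dominance when both are heterozygous. One isolate of that species is the evidence that a line can then lose a partner, so treat this as possible in yours.

Sequence the first broods, without backcrossing, and retain heterozygous calls. Edit the top candidate into untreated JU1373, then chill heterozygotes alongside homozygotes. Accept a single dominant cause only if the heterozygotes survive, and otherwise search the first-brood variants for a second gene.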